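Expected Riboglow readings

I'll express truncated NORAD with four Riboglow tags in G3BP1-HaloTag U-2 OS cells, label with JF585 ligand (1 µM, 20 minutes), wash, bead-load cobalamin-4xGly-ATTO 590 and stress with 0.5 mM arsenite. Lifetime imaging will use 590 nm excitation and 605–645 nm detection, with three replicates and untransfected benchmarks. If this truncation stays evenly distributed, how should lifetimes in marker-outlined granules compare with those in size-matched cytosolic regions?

A fitted lifetime reflects every photon reaching the detector, whichever dye emitted it. JF585 absorbs maximally near 585 nm and emits near 610 nm, so these settings excite and collect it efficiently alongside ATTO 590. Washing cannot remove ligand covalently attached to HaloTag.

The interference is likely to be large. Halo-bound JF585 is bright, with a lifetime of roughly 3–4 ns, whereas the cobalamin-quenched probe is dimmer and shorter-lived, even when RNA-bound. Arsenite concentrates G3BP1 severalfold in granules, raising the marker's share precisely where recruitment is scored. As a rough illustration, increasing a 3.5 ns component from 20% to 50% of the amplitude against a 1 ns probe moves the mean from 1.5 to 2.25 ns. That rivals or exceeds the binding response. Untransfected benchmarks would expose this if labelled and stressed identically, but variable probe loading makes simple subtraction unreliable.

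Granules should therefore show longer lifetimes than size-matched cytosol even if the truncation stays evenly distributed, falsely suggesting recruitment. Replace JF585 with a spectrally separate marker, such as a green Halo ligand, and confirm that marker-only cells give negligible signal in the probe channel. Only then should uniform RNA give approximately equal lifetimes.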